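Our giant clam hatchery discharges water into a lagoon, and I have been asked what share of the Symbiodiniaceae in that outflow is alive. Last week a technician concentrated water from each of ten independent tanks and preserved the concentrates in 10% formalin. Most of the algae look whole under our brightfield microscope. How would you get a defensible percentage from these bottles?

Stain the preserved concentrates with trypan blue and score the cells by color. Although the formalin has killed them all, Symbiodiniaceae fixed alive reportedly keep this dye out during a short exposure, while those that died earlier take it up. Counting whole cells would probably overstate the living share, because dead ones can look whole too.

Working in a hood, homogenize for about five seconds and strain through 120 µm and then 20 µm nylon. Combine 300 µL of filtrate with 200 µL of 0.4% dye and wait five minutes. In eight hemocytometer counts per bottle, identify round, 6–12 µm cells with a pyrenoid or accumulation body. Calculate brown/(brown + blue) for each tank, and summarize across tanks.

The method has had little validation, so test it on symbionts from fresh clam tissue. Heat-kill half, then fix, store and process healthy, killed and mixed portions like your bottles. They should read brown, blue and in the proportions you mixed. Settle for reporting intactness only if the controls cannot be told apart.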